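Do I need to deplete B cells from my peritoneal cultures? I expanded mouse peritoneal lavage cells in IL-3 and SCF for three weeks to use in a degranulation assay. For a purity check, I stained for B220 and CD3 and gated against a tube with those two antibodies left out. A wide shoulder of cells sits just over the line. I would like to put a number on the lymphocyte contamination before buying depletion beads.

A shoulder like that typically arises when mast cells, which your culture selects for, hold on to antibodies regardless of specificity. Their granules seem responsible, and Fc block may not prevent it. Your minus-antibody tube has nothing to stick, so its gate turns mast cells into apparent lymphocytes.

Restain with FcεRIα in its own channel. Alongside the full stain and your existing control, run the whole panel with B220 and CD3 replaced by isotype controls at the same concentrations and on the same fluorochromes. Give all three heparin with Fc block beforehand, using the smallest dose that pulls the isotype signal near your existing control without dimming fresh lymphocytes. Count as contaminants only cells above the isotype tube's dim population, using roughly its 99.5th percentile, and make sure fresh lymphocytes clear that line.

This rests on qualitative marrow culture evidence, so run an isotype tube without heparin too. An FcεRIα-positive shoulder that heparin reduces supports the explanation. Otherwise, check dead cells, antibody amounts and compensation before buying beads.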